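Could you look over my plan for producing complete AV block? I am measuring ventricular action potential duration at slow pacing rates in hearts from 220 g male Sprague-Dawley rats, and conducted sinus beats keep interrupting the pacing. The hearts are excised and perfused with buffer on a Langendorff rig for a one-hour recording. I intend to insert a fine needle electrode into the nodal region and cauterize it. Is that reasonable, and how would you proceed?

Yes, use the needle. The concern with needles arises in survival surgery, where an energized shaft sticks to the myocardium, tears it on withdrawal and lets the rat bleed to death. That is the reason for using a narrow, blunt surface tip in living animals. Your hearts are already isolated and are supplied with buffer through the aorta, so there is no animal to bleed, and a small right atrial opening will not interrupt coronary perfusion.

1. Let each heart stabilize in warm, oxygenated buffer for about 15 to 20 minutes. Record baseline rhythm, perfusion pressure and coronary flow.
2. Position electrodes so that you can distinguish atrial from ventricular activity. If your cautery is monopolar, provide a return path, and protect the amplifiers as their manufacturer directs.
3. Open the right atrium enough to see the septum. Locate the nodal region at the apex of the triangle of Koch, using the coronary sinus opening and septal tricuspid leaflet as guides.
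4. Insert the needle shallowly, keeping away from the aortic root, which must hold perfusion pressure.
5. Apply a brief pulse at low power, switch off, and ease the needle out while supporting the tissue.
6. Look for atrial activity dissociated from a slow ventricular escape rhythm. If conduction persists, adjust the position and apply another short pulse.
7. Observe for about ten minutes, confirm that flow and pressure remain acceptable, and begin ventricular pacing. Record action potentials well away from the lesion.
8. Pause pacing at the end of the hour and confirm that block remains. Report any hearts excluded because conduction returned.

Success with nodal ablation varies from lab to lab, so check on your first few hearts that your settings give block for the full recording and leave the ventricles in good condition.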